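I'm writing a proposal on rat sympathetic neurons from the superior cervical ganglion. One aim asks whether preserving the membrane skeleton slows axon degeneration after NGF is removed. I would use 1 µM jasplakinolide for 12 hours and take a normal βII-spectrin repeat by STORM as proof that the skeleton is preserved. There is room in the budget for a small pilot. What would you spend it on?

Spend it on finding out whether the drug leaves parts of the axon without spectrin. At 10 µM, it does so in NGF-deprived embryonic mouse DRG neurons, even while preserving periodicity. A normal repeat in stained regions therefore can't prove that the whole skeleton is preserved. It isn't established whether a lower dose or a different neuron avoids those gaps.

Give healthy sister cultures 1 µM drug or vehicle for your full exposure time, then label βII-spectrin and βIII-tubulin. Select distal axons using tubulin only, so that any with gaps remain eligible. Binarize widefield images, overlay registered tubulin centerlines on the spectrin channel, and divide the spectrin-positive length by the total. Check that apparent gaps contain continuous, well-focused tubulin. Less coverage with the drug tells you that periodicity would capture only part of its effect.

Carry that selection rule into the deprivation experiment, and keep empty segments from being read as disordered ones. Write the aim with coverage and periodicity as separate endpoints, each compared with vehicle in the presence and absence of NGF.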